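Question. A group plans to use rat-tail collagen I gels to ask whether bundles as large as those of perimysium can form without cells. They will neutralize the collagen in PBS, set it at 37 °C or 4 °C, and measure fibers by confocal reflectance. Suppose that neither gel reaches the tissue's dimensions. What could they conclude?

Model answer. The design removes two things together: the cells, and the concentrated surroundings in which assembly normally occurs. Bystander molecules restrict the available space and can change what a self-assembling material builds. Failure in dilute buffer therefore doesn't establish that material's limits.

Both gels here are uncrowded, so both understate what collagen can do, and the group might wrongly declare cells essential. They could conclude only that these two conditions are insufficient.

Cell-free collagen does form long, thick bundles at 37 °C in 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, exceeding what cold gelation achieves. Larger PEG yields shorter, thinner fibers, possibly through viscosity, and uncrowded gels are finest. The group should add a condition with about 200 mg/mL 8 kDa PEG and 1.1 mg/mL collagen, gel it for one hour at 37 °C, wash twice, and analyze gel and tissue identically.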